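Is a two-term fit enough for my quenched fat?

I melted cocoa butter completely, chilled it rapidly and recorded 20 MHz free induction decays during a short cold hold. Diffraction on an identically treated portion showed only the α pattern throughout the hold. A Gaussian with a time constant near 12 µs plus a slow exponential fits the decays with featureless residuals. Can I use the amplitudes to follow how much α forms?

Yes, you can. Fits with one function per phase overstate α when β or β′ crystals are present, because the Gaussian picks up whatever their sinc term fails to describe. Your diffraction shows only α over the whole measurement, so there is no detectable stable-crystal signal to misassign. The 12 µs constant also suits α. Go ahead with G·exp[−½(t/T)²] + L·exp(−t/TL), and plot G/(G + L) against holding time as the α share of the proton signal. Revisit the model only if longer holds or warming produce other crystal forms.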